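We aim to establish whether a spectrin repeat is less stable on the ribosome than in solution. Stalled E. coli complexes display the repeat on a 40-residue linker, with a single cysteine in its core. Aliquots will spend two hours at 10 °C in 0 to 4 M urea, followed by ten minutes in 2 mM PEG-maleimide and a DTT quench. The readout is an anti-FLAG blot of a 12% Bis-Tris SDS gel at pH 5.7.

**Locating the species.** We will not assume that SDS makes all lanes migrate alike. Peptidyl-tRNA exposed to intermediate urea can sit below its urea-free position, resembling a clipped or released chain. This has been seen in just one protein system, so we will map it using a PEG-free titration, with part of every sample treated with RNase A after incubation. If the treated portions line up at the free-chain position, the displacement requires the tRNA and is no evidence of spectrin unfolding or breakdown. Otherwise, we will look for incomplete digestion, proteolysis or an uneven gel.

**Measuring.** Each band will get its own box, since a shared height could miss displaced signal. Unsaturated, resolved bands will give f, the labelled share of the total.

**Fitting.** We will use f = a + bK/(1 + K), where K = exp[m([urea] − C)/RT], a is the baseline and b the amplitude. Lanes above about 3 M are excluded unless ribosome integrity is verified. Holding m at the free repeat's value, we will compare the free energies, m times the midpoint C.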